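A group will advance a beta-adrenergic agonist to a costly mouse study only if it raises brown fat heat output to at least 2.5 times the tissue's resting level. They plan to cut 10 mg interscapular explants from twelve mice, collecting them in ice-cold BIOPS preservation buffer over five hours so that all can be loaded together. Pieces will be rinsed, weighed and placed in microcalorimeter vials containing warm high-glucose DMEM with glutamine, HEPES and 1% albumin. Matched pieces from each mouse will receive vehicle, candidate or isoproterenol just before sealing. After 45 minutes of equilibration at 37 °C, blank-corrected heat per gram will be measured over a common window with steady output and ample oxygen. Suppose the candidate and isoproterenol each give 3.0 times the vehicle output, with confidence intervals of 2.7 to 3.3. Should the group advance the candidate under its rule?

The whole interval lies above 2.5, so sampling error is not my main concern. Matched pieces account for variation between mice, blanks remove instrument background, and a common steady window with ample oxygen makes settling artefacts or suffocation unlikely. I believe that the candidate triples the heat output of these explants relative to vehicle.

But does the vehicle output represent the tissue's resting level? These pieces have spent up to five hours ice-cold in BIOPS, a solution that imitates the cell interior and is designed to preserve mitochondria for work on permeabilised tissue. Intact cells held in a potassium-rich, nearly calcium-free solution, with their pumps slowed by cold, can lose their normal ion gradients. A rinse and 45 minutes of warmth may not restore resting metabolism, and a steady trace can be steady at the wrong level.

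If storage reduced resting and stimulated output in proportion, the ratio would survive. They depend on different processes, though. Resting heat reflects ongoing ATP turnover and basal leak, while stimulated heat comes largely from fatty acids activating UCP1 in the mitochondria that the buffer protects. Suppose fresh tissue rests at 1 unit and reaches 2.1 with the drug. If storage lowers the resting value to 0.7 and spares the stimulated one, a failing candidate reads exactly 3.0. Any selective fall beyond about 17% would put the true ratio below the threshold.

Isoproterenol cannot reassure me here, because its result is divided by the same stored baseline. It shows that the candidate matches a strong agonist, which is not what the rule asks. Storage could instead have weakened signalling or raised the cost of ion pumping, making 3.0 an underestimate. I am unsure of the direction, but a bias large enough to reverse the decision is plausible and cheap to test.

I would hold the mouse study and repeat the three treatments in a few mice, loading some pieces immediately and others after five hours in BIOPS. The candidate should advance if the fresh tissue clears 2.5.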